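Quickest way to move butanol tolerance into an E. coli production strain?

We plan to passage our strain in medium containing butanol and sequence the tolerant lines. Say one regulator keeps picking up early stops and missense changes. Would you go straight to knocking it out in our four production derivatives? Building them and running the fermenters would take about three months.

Check first that the knockout mimics your mutants. Mutations that look like nulls can differ from a deletion: in haploid S288c yeast on high-NaCl plates, an evolved PMR1 start loss gives resistance, yet deleting PMR1 gives sensitivity. Your regulator might have no such quirk, but finding out is cheap. Recreate one early stop at its native locus in the ancestor, and grow it beside the knockout, ancestor and evolved clone under your exact butanol selection conditions. If both engineered strains match the evolved clone, use the knockout. Otherwise, validate and transfer the exact evolved alleles.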